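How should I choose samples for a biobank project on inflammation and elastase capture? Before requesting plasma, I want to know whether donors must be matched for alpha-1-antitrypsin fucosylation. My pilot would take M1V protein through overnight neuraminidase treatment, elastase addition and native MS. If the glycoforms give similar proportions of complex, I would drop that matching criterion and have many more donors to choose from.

Your neuraminidase step comes before your only binding measurement. In M1V, that treatment removes the higher proportion of elastase complex seen with the monofucosylated form, without removing the fucose. The pilot could tell you to drop matching even though the donors' native glycoforms behave differently.

Reserve some protein before digestion. Exchange it and the digest into 200 mM ammonium acetate, then add an equal, substoichiometric amount of elastase to each. Find pairs that differ only by one fucose (146 Da), remembering that two fucoses weigh almost the same as one sialic acid. Work out complex intensity over free intensity for each member, and divide the fucosylated value by the non-fucosylated value. Use independent repeats to see whether this quotient changes with digestion beyond scatter.

If your donors also carry M3, analyze it separately, since it shows no detectable fucose effect. Unresolved untreated spectra would leave you with conclusions about digests only. Keep the matching criterion unless untreated protein shows that any difference is too small to matter for your project.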